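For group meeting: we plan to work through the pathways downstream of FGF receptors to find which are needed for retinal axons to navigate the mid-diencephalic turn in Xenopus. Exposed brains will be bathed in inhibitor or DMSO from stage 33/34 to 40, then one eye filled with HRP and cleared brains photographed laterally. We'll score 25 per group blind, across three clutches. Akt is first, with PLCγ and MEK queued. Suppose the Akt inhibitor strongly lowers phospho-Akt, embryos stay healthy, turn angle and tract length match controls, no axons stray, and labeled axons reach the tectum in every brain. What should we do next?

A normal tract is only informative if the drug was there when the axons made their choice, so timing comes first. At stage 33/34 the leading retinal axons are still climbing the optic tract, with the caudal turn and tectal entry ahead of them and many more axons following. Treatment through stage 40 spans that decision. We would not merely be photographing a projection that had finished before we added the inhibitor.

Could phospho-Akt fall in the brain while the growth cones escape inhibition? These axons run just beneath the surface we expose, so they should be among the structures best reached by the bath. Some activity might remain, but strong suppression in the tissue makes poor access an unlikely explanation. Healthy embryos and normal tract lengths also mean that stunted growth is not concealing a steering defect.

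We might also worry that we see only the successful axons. HRP will fill stalled fibers too, but would anything we measure register them? Length is set by the axons that grow farthest, angle by those that complete the turn, and tectal arrival needs only some to get there. An axon that halts at the bend has not strayed either. A large share of the projection could thus fail at the very point we are studying while every brain scores as normal, and adding brains or changing inhibitors would not expose it.

Such a failure should leave fewer axons after the turn than at it, so we should look for thinning in the photographs we already have. Working blind and locating the turn by anatomical landmarks, we will measure the widest part of each tract beyond it and divide by the width at the turn. We will also inspect the two widths separately, since a bundle that merely spreads at the bend would lower the ratio.

Akt stays open until that is done. Narrowing beyond the turn relative to DMSO siblings would point to partial stalling worth pursuing. If the ratios match, we can move to PLCγ and MEK with this measure added to the scoring.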